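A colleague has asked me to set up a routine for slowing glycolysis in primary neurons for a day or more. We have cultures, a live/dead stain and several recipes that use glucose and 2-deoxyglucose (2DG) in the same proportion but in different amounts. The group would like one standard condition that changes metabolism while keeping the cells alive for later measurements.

I cannot treat these recipes as interchangeable. The proportion describes how the sugars compete, but the absolute glucose concentration still affects how much fuel gets in and how long it lasts. The recipe with the least 2DG may well be the most lethal, because it also has the least glucose.

First I will check each glucose level by itself for the full exposure, remembering that a level can pass and still be insufficient under inhibition. Then comes the informative part: I will hold glucose to 2DG at 1:2 and step down from 10/20 mM, expecting survival to deteriorate as I go. Control wells will keep the glucose and swap 2DG for mannitol. In independent cultures, I will calculate death as the propidium iodide count over the Hoechst count.

Our standard must cause no extra death for longer than we intend to use it, and should lower NADH/NAD+ at around two hours. Poor survival will prompt me to add glucose. Support for the exact numbers is limited, so I will retitrate whenever our culture conditions change.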